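To make microscopic rotating rings, biophysicists let a carpet of motor proteins push actin filaments along curved tracks. The filaments must meet, so packing in more seems sensible. In fact, rings become scarcer and slower to appear, probably because dense traffic keeps running straight.

Biologists extracting nuclei from frozen shrimp digestive gland can also try too hard. Their customary detergent can leave nuclei unusable, probably because thawing has already stripped away the protective cell. The physics differs, but each procedure has a point beyond which assistance becomes interference.

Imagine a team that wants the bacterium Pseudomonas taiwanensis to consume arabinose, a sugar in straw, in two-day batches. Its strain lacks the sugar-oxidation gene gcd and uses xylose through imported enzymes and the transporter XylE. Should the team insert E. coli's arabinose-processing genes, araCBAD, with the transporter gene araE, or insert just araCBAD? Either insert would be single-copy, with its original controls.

The additional transporter resembles those surplus filaments, and like the detergent it tackles a barrier that may already be passable. Including it could leave batches idle, persuading the team that still more transport is needed.

In this strain background, even one normally regulated copy of araE can bring long, unpredictable delays, probably because the cells overproduce it. With araCBAD alone they can grow well, although the sugar's entry route is unknown.

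The team should favour the shorter insert and, since other laboratories report mixed outcomes, check it against the longer one. That means following independent clones on arabinose and glucose for up to a week, timing the delay separately from growth rate, and sequencing late starters before turning anything up.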